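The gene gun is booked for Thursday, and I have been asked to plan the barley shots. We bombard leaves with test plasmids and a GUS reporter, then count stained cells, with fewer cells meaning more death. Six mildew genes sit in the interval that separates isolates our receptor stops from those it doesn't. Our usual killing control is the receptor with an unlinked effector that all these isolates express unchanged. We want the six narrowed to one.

That killing control belongs in the test shots too. Isolates that grow despite expressing the effector may be suppressing the response, and mapping would lead straight to whatever does the suppressing. If I coat gold with just receptor and candidate, such a gene has no death to prevent.

I'll clone each candidate from both isolate classes, dropping signal peptides because our receptor is intracellular. Thursday's coatings, all containing GUS, will be these:

- Receptor alone sets the healthy count, B.
- Receptor with effector sets the depleted count, D.
- Receptor with each allele asks whether it is recognised.
- Receptor with effector and each allele gives S.
- The same mixtures minus receptor reveal nonspecific effects.

I need leaves lacking the receptor, a constant effector dose and neutral DNA to equalise loads. Shots vary, so I'll replicate and compute (S − D)/(B − D) within each session.

Partial recovery counts, provided only the colonising allele produces it and neither allele changes baseline counts. I'll compare any hit with the isolate genotypes before naming it.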